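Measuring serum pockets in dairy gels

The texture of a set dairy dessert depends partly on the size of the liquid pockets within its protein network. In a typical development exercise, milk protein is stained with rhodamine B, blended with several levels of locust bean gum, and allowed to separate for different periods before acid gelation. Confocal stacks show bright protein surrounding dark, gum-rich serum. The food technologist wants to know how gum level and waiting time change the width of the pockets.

Pocket width should be measured between the surrounding protein walls. As the mixture coarsens, however, small protein-rich droplets may be left inside the serum. A distance transform, the usual sizing tool, stops at the first protein it meets. A 60 µm spherical pocket with a 4 µm droplet at its centre thus admits a sphere only (60 − 4)/2 = 28 µm across. Improved segmentation cannot help, because the droplet is real protein. Since trapping may occur at just one gum level, that recipe can appear falsely fine-textured.

Begin by examining pocket interiors at all depths in every recipe, particularly after the longest waits. Correct for attenuation with depth, segment the phases, and retain this mask for calculating phase fractions.

The decisive operation is to count the enclosed droplets as serum. Label connected protein regions in three dimensions, select those with serum on all sides, and transfer them to the serum phase in a second mask, recording their volume fraction. Inspect objects cut by the image boundary individually. Never fill plane by plane, because a strand of the network resembles a droplet in cross-section.

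Next, calculate calibrated diameters from both masks, using the same settings throughout. Specify whether the figure is mean local thickness, which is volume-weighted, or twice the maximum distance, which is the largest inscribed diameter. Pockets that outgrow the stack require deeper imaging or in-plane widths for the whole series.

Support for this correction is mostly geometric, so verify it by measuring pockets manually, disregarding droplets. Include stacks without droplets to establish the offset between methods. Where droplets are inseparable from walls, give manual values and identify them as such.

Finally, graph diameter against waiting time. A difference between recipes that disappears on correction arose from inclusions. The original mask remains appropriate when pockets are empty, or when the question concerns clearance around fixed obstacles.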